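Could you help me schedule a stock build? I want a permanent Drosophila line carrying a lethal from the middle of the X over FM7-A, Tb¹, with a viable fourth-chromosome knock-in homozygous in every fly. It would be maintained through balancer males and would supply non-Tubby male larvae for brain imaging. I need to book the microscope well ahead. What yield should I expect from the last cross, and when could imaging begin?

If your balancer stock is affected, expect no balancer males homozygous for the knock-in, so the line could not be founded. FM7-A, Tb¹ can be an X;4 translocation, with its X tip and rDNA on an unmarked fourth. Two knock-in fourths exclude that piece, and the males die for lack of essential genes. Heterozygous females can survive, which makes the build look promising.

Assume your stock is affected, although that isn't established for every laboratory's copy. First try moving the lethal over another X balancer with a larval marker, such as GFP. Replace the fourth chromosomes too, because the small piece can linger unseen. Then make the knock-in homozygous, and select imaging larvae by the new marker. Allow a few extra generations.

If you must keep this balancer, cross in Dp(1;f)1187 (BDSC 3940). It supplies the tip and restores male viability, but adds a chromosome to track and does not return rDNA to the balancer. Yield, fertility and stock stability aren't established.

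I would rebalance now and book the microscope once the new line breeds.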